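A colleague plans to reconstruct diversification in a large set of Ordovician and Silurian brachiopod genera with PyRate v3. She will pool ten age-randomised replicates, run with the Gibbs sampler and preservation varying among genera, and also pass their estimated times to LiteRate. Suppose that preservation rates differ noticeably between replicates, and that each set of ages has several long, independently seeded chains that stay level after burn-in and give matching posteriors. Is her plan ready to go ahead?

Yes, it is. Her settings deserve a second glance because Gibbs sampling with Gamma preservation heterogeneity (-mG) produces occasional late jumps on some large genus-level brachiopod and bivalve datasets. One would normally leave -mG off, and a single flat chain per replicate would be too little to justify keeping it.

Here, though, long independent chains agree on every set of ages, and none jumps. That is the condition for retaining -mG. Changing the seed leaves the answer alone, while changing the ages moves it, so the spread among her replicates is dating uncertainty that belongs in the pooled result. Removing -mG would sacrifice variation among genera for no good reason.

She can proceed as follows.

1. Record the preservation model selected with -PPmodeltest and its prior, which is -pP 1.5 0 for the time-variable Poisson model. Keep -mG on.

2. Discard the first 10% of each chain and confirm the routine targets of 10 million iterations and effective sample sizes above 200. Extend any chain that falls short.

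3. Pool equal numbers of samples from all ten replicates, so that each draw of ages has the same weight. Retain those with unusually high or low preservation rates, since excluding them would understate the uncertainty.

4. Use -ginput to extract mean origination and extinction times for each replicate separately.

5. Run LiteRate on each set of times for 200 million iterations, check convergence, and combine the replicates after burn-in. LiteRate can fail if some time bins contain no fossils, in which case she should keep the Gibbs diversification rates.

6. Present the pooled estimates with credible intervals, along with the replicates' preservation curves and the matching independent chains, so readers can see where the spread comes from.

No further diagnostic reruns are needed. She should keep -mG and pool all ten replicates as planned.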